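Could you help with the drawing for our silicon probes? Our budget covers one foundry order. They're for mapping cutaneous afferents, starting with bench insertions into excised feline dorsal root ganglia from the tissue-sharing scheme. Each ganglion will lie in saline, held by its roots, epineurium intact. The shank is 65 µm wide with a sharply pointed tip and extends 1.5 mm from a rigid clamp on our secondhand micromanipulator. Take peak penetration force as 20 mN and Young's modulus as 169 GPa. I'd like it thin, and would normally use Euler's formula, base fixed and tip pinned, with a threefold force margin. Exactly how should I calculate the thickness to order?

A rectangular shank buckles about its thin dimension at P = π²EI/(KL)², where I = wt³/12. Rearranging gives t = [12P(KL)²/(π²Ew)]^(1/3). The threefold margin sets P at 0.060 N, with L = 1.5 mm, w = 65 µm and E = 169 GPa. The remaining choice is K, which describes the end conditions.

The rigid clamp justifies a fixed base. A pinned tip gives K ≈ 0.7 and a thickness of 19.4 µm, but requires the tissue to prevent sideways movement. A sharp point may catch in the epineurium and stop skating, yet that only attaches it to the ganglion. Held by its roots in saline, the ganglion can itself slide or roll, carrying the tip along.

The lateral stiffness needed to restrain that motion is of order P/L, or about 13 N/m at the expected penetration force and 40 N/m at the design load. Even the lower figure means resisting a 100 µm displacement with over a millinewton. Flexible, possibly slack roots cannot be assumed to supply that, particularly against rolling.

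The tip should therefore be treated as free to sway, with K = 2. This lowers the buckling load about eightfold, more than consuming the margin: a 19.4 µm shank would buckle near 7 mN, well before penetration at 20 mN. Substituting K = 2 gives t³ = 5.98 × 10⁻¹⁴ m³, so t = 39.1 µm.

At that thickness, the 65 µm width remains the stiffer direction, and axial stress in the shank at 60 mN is only about 24 MPa, far below silicon's fracture strength. A short tip taper matters little because the bending moment is smallest there.

The pinned-tip design carries a serious risk of buckling and wasting the only order. Calculate with a fixed base and free tip, and specify a minimum finished thickness of 40 µm, with the foundry's tolerance added above it.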